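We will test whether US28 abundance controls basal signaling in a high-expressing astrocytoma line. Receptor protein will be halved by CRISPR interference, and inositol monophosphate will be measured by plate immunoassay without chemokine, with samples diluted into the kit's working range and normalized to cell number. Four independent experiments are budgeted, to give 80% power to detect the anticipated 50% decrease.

**Review**

Overloading the kit is the obvious hazard, but the dilutions deal with it. My concern is that the effect size is copied from the size of the depletion. An output already near its plateau barely registers the loss of half its input. Bloodstream trypanosomes carry such an excess of one mitochondrial enzyme that they can grow normally on a tenth of it.

If receptor is the excess component here, four experiments could miss a small decrease and suggest that US28 is unimportant.

In radiolabel assays, unliganded US28 has an apparent reserve, probably from pathway saturation. Removing 90% only halves the signal, and undetectable receptor still signals. Halving the protein might thus cost just 10%, requiring many times the replication. This line and readout could differ, so first measure signal against protein over a hundredfold range, subtracting receptor-negative background. Then aim for at least tenfold depletion, and calculate replicates from the measured decrease.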